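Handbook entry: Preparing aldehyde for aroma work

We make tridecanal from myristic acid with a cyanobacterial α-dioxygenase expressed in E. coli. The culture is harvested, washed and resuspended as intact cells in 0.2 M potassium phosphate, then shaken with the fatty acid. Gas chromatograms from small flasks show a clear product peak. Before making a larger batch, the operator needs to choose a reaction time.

1. Note the form of the catalyst, because it decides whether the buffer needs attention. Purified α-dioxygenases can lose much of their activity in phosphate and some sulfonate buffers, so their assays start in separate acetate, Tris and glycine buffers. This preparation uses intact cells, which convert fatty acids in 0.2 M phosphate, probably because they regulate their internal phosphate.

2. Keep the usual phosphate medium. The enzyme is working in the cytoplasm, so there is no reason to screen replacements.

3. Set up replicate flasks at the cell density, substrate loading and temperature intended for the batch. Leave generous headspace and shake well, because the reaction consumes oxygen.

4. Include cells carrying empty vector, since the host can also consume fatty acid.

5. Withdraw well-mixed samples at intervals and extract them with an internal standard, which corrects for variable recovery. Measure both acid and aldehyde.

6. Choose the earliest time at which the aldehyde levels off, because longer incubation lets host enzymes reduce or oxidize it. Run the batch in the same buffer with comparable aeration.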